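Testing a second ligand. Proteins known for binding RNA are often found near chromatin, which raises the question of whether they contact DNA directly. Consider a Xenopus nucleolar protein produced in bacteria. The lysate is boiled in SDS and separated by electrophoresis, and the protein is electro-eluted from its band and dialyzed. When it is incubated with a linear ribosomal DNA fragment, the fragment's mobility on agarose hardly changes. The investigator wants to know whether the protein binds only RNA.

The usual response is to add more protein or lower the salt. Neither addresses bacterial RNA, which can remain through all these harsh steps and obscure DNA binding.

Instead, compare digested and mock-digested portions of one preparation. For each 500 ng of protein, begin with 0.5 units of RNase A and 20 units of RNase T1 for 30 minutes at 37°C. Establish that the digested protein is still soluble, lacks RNA on a stained gel, and reads about 0.5–0.7 at A260/280 once freed of digestion products. Where precipitation or residual RNA defeats this approach, anion exchange or on-column urea washing (4–8 M) with refolding is worth trying.

Titrate 0.1–0.8 µg of each portion against 10–15 ng of fragment. Binding is credible when free fragment declines with dose, matching amounts of RNase alone leave it unmoved, and neither portion produces the shifted band without probe. That last control exposes co-purified DNA.

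How commonly RNA masks binding is unknown, so the comparison must be made for each protein. A recovered shift does not prove chromatin binding in cells.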